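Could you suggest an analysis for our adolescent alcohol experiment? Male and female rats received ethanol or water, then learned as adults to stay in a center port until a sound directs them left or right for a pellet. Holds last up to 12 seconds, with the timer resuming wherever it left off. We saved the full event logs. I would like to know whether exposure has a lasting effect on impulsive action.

The standard choice is to count pellet-port entries before the sound, but that overlooks responses a rat starts and then cancels. Expect those to be roughly two to seven times as common, and they may show an exposure effect when completed responses do not.

Go back to the center-port log and sort the early withdrawals. Call a rapid return without a pellet-port visit a premature initiation, and call an early pellet-port entry a false alarm. Give both a place in your main figure.

While still blind to treatment, choose duration cutoffs for sensor chatter and long departures, trimming gently so that real initiations remain. Decide on your short and long hold categories then too. Four seconds is a reasonable boundary.

Omit correction trials and compute each rat's events per trial in each category, including repeated events. Test exposure, hold length and their interaction, accounting for sex and repeated measures. Long holds are where a difference is most likely. Finally, check extreme rats, trials completed and mean reaction times, and measure activity separately if you need to address hyperactivity.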